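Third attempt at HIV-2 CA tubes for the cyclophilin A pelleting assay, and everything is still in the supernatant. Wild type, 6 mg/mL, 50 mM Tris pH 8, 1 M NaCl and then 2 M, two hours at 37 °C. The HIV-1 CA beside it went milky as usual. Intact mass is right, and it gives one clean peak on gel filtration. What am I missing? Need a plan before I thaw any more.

Your protein is probably fine, and the likeliest problem is the NaCl. HIV-2 CA assembles poorly in chloride, even at 3 M or with IP6, whereas 1 M potassium glutamate can turn it cloudy within minutes. This may not hold in every lab, so check it on a small scale.

Thaw one aliquot and set up 20 µL reactions at 6 and 12 mg/mL in 50 mM potassium HEPES pH 7.0, 1 M potassium glutamate and 1 mM TCEP, adding protein last. Try each with and without 1 mM pH-adjusted IP6, alongside your NaCl condition and HIV-1 CA. Omitting IP6 gives open tubes and sheets, while adding it speeds assembly but also gives cones. For more tubes, try pH 8, and avoid pH 6, which favors spheres.

Sample after an hour at 37 °C and overnight, spin at 16,000 g for 10 minutes, and run both fractions. Check hits by negative stain, because aggregate also pellets. Look at clear reactions too, as small spheres can stay in the supernatant.

If that fails, assemble C-terminally His-tagged CA on nickel-chelating liposomes with IP6, which gives you a pelletable lattice. If you need tubes that survive physiological salt, assemble P14C/E45C in glutamate and add IP6 when lowering the salt, though it crosslinks poorly and will need validating.

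HIV-2 CA binds cyclophilin A more weakly than HIV-1 CA does, but the lattice can still co-pellet it. Titrate CypA from about 5 to 100 µM with matching no-CA controls, and wash pellets in complete assembly buffer. If you only need an affinity, use ITC or NMR with the N-terminal domain.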